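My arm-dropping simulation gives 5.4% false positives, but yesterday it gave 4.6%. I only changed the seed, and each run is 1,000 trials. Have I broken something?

No, that's ordinary simulation noise. With a true rate of 5% and 1,000 trials, the standard error is sqrt(0.05 × 0.95 / 1000), or about 0.7 percentage points, so 95% of runs will land between roughly 3.6% and 6.4%. Two runs will differ by as much as yours about four times in ten.

Together, your runs give 5.0%, with a 95% interval of about 4% to 6%, which is too loose to show that you meet a 5% limit. Use 10,000 trials while tuning, which gives about ±0.4 points, and 100,000 for the figure you report, which gives about ±0.14.

Keep the seed fixed while comparing thresholds, ideally applying them to the same saved trials, then confirm the final design with a fresh seed so that you haven't tuned it to one lucky run. Report the number of trials and the interval with your estimate. If that large run sits clearly above 5%, tighten the success threshold slightly and rerun.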